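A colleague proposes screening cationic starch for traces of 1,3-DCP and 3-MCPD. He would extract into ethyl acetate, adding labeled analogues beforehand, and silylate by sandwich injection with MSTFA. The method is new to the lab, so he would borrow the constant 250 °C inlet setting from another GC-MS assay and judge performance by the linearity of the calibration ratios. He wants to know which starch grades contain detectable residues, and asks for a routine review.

The labeled analogues should stay, but the borrowed inlet setting needs revising. When these two compounds are silylated this way in ethyl acetate, they respond more strongly near 100 °C than at 200–250 °C. Running hot could leave a starch with low residues recorded as a nondetect. His calibration would not warn him, because analyte and analogue lose signal together and their ratio can remain perfectly linear.

He should draft the method at 100 °C. Because results differ between labs, he should then inject a single standard in triplicate at 100, 150 and 250 °C. Each injection should contain 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, with 60 seconds splitless. The figures to tabulate are the mean raw area and its spread for each compound.

I recommend approval with that change. If cooling strengthens the weaker compound's peak repeatably, he should screen the starches at the best cooler setting. If 250 °C is at least as good, he should proceed with his original temperature.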